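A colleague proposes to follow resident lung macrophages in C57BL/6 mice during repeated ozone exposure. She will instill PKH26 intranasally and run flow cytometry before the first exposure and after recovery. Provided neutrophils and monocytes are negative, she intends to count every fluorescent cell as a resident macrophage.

Examine dendritic cells during the exposure period. In BALB/c dust mite allergy, cells gated as CD11b-positive dendritic cells are temporarily positive during challenges while monocytes and granulocytes remain essentially blank. That is reason to check with ozone, and her design would overlook it.

She should add two mid-course harvests, with dyed, air-exposed controls in place of saline controls and undyed, ozone-exposed mice for thresholds. Alveolar and interstitial gates each need a baseline, since both start about four fifths labeled in the allergy model. Approve the plan with these additions and marker-based exclusion of dendritic cells.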